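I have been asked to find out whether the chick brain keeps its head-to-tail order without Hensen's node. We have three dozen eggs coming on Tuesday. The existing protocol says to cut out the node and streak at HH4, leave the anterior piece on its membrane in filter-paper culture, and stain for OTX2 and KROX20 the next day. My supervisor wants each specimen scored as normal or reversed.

That cut leaves a slot. If it stays open with room to spread, the neural halves can collide and protrude backwards, carrying OTX2 behind KROX20. I would be scoring mechanics as polarity.

I'll clear away yolk and saline, nudge the edges into contact with an eyelash knife, and burn a close ring of membrane spots around everything at about 250°C. I need both closure and confinement, and I'll recheck contact and record orientation before incubating. Support for this comes from example movies and stains, so I'll film a pilot to verify healing.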